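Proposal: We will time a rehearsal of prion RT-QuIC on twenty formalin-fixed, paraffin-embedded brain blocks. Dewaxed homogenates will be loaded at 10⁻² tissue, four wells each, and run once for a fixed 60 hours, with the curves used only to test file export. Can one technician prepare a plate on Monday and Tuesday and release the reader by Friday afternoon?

Review: Weak seeding after fixation might seem likely to prolong the run, but yours stops by the clock.

What caught my eye was the heavy loading of a weak specimen. Pushing an assay for sensitivity can bring up signal in negatives, which does harm once a decision rests on that signal. With dewaxed brain at 10⁻², some laboratories see negatives react, for reasons that remain unsettled, and microtome carry-over can also produce false positives. Diagnosis therefore calls for new blades and one validated dilution, starting from 10⁻⁴.

Your plate may well contain such wells. However, the curves serve only as export files, so none will prompt a diagnosis, a recut or a repeat. A well that rises falsely takes as long to fill and read as one that stays flat, and cannot move your finishing time. Run the rehearsal as written, log each stage, and start the reader by Tuesday evening to finish on Friday morning.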